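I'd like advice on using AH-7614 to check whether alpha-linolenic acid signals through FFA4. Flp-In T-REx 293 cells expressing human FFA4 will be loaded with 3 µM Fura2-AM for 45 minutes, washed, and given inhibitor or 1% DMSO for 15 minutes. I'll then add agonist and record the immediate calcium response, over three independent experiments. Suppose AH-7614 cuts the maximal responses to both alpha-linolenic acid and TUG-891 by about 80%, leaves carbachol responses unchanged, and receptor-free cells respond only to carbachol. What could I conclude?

I'll follow the signal from the added fatty acid to the fluorescence ratio. Alpha-linolenic acid could reach FFA4, act on another receptor, or disturb membranes and let calcium in directly. The receptor-free cells argue strongly against the last two routes, since they stay silent while their carbachol response shows that they can report calcium. Some fatty acid will be lost to plastic and membranes, but that shifts apparent potency similarly with and without inhibitor.

Next come Gq, phospholipase C, the calcium stores and Fura-2. Could AH-7614 act there? To remove 80% of the response by draining stores or interfering with the dye, it should also visibly affect carbachol, which uses the same machinery. It doesn't, and it does inhibit the chemically distinct FFA4 agonist TUG-891, which places its action at the receptor.

Then I consider timing. The inhibitor has 15 minutes to bind, while calcium peaks within seconds. A slowly dissociating competitive antagonist could therefore lower the maximum just as a noncompetitive one would. That could matter greatly for a claim about binding mechanism, but either mechanism still means that FFA4 is being blocked.

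I would conclude that alpha-linolenic acid raises calcium through human FFA4 in these cells, and that AH-7614 inhibits that signalling. The remaining 20% most likely reflects incomplete inhibition of FFA4, since TUG-891 leaves the same residue and receptor-free cells give none. I would describe the antagonism as insurmountable in this assay, without claiming an allosteric site from these data alone.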